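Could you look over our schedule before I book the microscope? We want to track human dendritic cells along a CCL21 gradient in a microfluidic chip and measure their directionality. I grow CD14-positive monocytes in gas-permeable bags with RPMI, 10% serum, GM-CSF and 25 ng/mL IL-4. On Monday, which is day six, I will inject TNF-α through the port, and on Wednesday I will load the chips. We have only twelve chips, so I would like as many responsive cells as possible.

Change Monday's step so that the IL-4 comes out first. Injecting TNF-α leaves it in the bag, where it suppresses CCR7, the receptor your cells need to sense CCL21. Even 1 ng/mL is inhibitory, so partial draining is unlikely to suffice.

Empty the bag, pellet the cells and wash three times in ample cytokine-free RPMI. Transfer them to a new bag with RPMI, 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α only, then load after 48 hours. The gain in chips is uncertain, so reserve a few for unwashed cells from the same donor.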